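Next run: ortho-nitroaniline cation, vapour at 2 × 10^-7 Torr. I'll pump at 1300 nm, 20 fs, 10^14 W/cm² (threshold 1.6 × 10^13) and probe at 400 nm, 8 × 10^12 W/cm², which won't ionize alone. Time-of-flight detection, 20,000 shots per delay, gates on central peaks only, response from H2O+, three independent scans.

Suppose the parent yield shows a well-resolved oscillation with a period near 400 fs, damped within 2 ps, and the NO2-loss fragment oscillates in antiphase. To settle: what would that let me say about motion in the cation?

A 400 fs period corresponds to about 83 cm⁻¹, far below bond stretches but typical of torsions. The 20 fs pump is effectively impulsive, and a 2 ps decay allows about five cycles.

Double ionization deserves consideration, because the pump is six times threshold and probably saturates single ionization at the focal centre. Dications could then feed the fragment peak. However, charge separation releases a few electronvolts, sending most fragments into wings outside the central gates, while the larger, weaker outer focus mainly makes monocations. Intact dications appear at m/z 69, away from the parent at 138. To mislead, their fragments at m/z 92 would have to oscillate at the parent's frequency and in opposite phase by coincidence. A smooth background is much likelier.

Detector saturation could also create antiphase signals, with an early peak suppressing a later one. The density is roughly 6 × 10⁹ cm⁻³, giving thousands of molecules in a 10⁻⁶ cm³ focus. Yet the fragment gain loss would need to be severe for a modest fragment modulation to drive the parent signal, and the fragment's oscillation would still need a molecular origin.

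The result would therefore support a coherent vibrational wavepacket near 83 cm⁻¹ in the singly charged cation, periodically reaching geometries where 400 nm absorption converts parent into the NO2-loss fragment. Nitro torsion is the likeliest motion, although that assignment and any twist angle require calculated surfaces. The damping shows loss of observable coherence within 2 ps, without establishing vibrational cooling or a dissociation time.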